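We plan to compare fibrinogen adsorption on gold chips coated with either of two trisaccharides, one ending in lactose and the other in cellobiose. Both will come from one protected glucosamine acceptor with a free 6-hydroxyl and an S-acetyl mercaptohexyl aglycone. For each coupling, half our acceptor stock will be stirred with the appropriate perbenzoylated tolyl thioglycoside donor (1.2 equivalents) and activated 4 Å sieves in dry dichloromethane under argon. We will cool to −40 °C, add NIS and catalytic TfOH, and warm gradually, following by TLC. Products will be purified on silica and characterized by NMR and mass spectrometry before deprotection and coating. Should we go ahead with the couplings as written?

The coupling itself looks reasonable to me. A primary 6-hydroxyl is a good nucleophile, and the donors' 2-O-benzoates should deliver β linkages. Orthoesters could form in the cold, especially if the sieves consume some of the acid, but they usually rearrange on warming with TfOH, and NMR would expose any survivors. Lactose and cellobiose differ only at C-4 of the distal ring, so I expect similar reactivity from both donors.

What makes me pause is that I would be using a thiophilic oxidant with two kinds of sulfur in the flask. A free thiol or dialkyl sulfide on the linker would certainly compete for iodonium. A thioacetate is much less nucleophilic because its lone pair is delocalized into the carbonyl, so it may well survive. However, perbenzoylated donors are disarmed and may need considerable warming, and halogen electrophiles can cleave thioesters to sulfenyl halides, leading to disulfides or more oxidized products. I cannot confidently say how wide the window is between activating these donors and attacking that linker.

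Would the damage matter? A symmetrical disulfide would still bind gold, and a mixed tolyl disulfide could be reduced back to the thiol, but a sulfonate would be useless as an anchor. TLC would show trouble only once it had begun, and the planned spectra would arrive after the material was spent. Since each coupling takes half the stock, a shared incompatibility could consume all of it, whereas testing costs a few milligrams and about a day.

I think the thioacetate will probably survive, but that is a judgement about relative rates, and too uncertain to stake the whole supply on. I will first run one coupling on a few milligrams, with the intended NIS charge and warming profile, and confirm the trisaccharide mass and intact S-acetyl group. If it is clean, both couplings go ahead as written. If the sulfur is attacked, I will convert the donors to trichloroacetimidates and use catalytic TMSOTf.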